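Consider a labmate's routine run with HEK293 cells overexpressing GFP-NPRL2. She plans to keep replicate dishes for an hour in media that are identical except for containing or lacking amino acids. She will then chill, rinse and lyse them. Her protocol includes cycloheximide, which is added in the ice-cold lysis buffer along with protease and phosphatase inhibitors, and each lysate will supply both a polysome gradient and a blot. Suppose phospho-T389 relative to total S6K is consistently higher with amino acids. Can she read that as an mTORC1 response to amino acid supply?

The cycloheximide first meets these cells as they are being broken open in the cold. By then the hour of treatment is over, and her ordinary reading of the blot is right.

The drug causes trouble when living cells are incubated with it and the resulting signal is credited to accumulated amino acids. During such an incubation, short-lived proteins are degraded without being replaced. Overexpressed GFP-NPRL2, a subunit of the mTORC1 inhibitor GATOR1, can fall noticeably in HEK293 cells within about half an hour. Whether this contributes to activation remains uncertain, but an experiment of that kind cannot separate amino acid sensing from the loss of an inhibitor.

Her cells spend no time in culture under the drug. It is there to hold ribosomes on their messages for the gradient, and the only treatment difference between her dishes is the amino acid supply, which she sets directly. She can proceed in the usual way.

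1. She should harvest both sets quickly and identically, keeping the lysates cold.
2. She should take the blot aliquots before loading the gradients and denature them promptly in sample buffer.
3. She should load equal amounts of protein and detect phospho-T389 and total S6K without saturating either signal.
4. She should subtract background and divide the phosphorylated signal by the total for each sample.
5. She should compare the ratios with and without amino acids across independent repeats.

She has no need for an NPRL2 stability check or an additional vehicle arm, since neither would address anything that happened during the treatment. Her figure legend should identify the comparison as supplied versus starved cells, and her methods should say that cycloheximide was present only from lysis onward.

With a consistently higher ratio in the supplied dishes, she should conclude that mTORC1 signaling to S6K responds to amino acid availability in these cells.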